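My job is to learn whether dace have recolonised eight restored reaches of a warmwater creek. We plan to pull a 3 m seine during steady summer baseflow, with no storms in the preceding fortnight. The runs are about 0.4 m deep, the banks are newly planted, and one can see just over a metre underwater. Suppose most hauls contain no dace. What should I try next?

Anyone would wonder whether a flood had just displaced the fish, but a fortnight of steady flow rules that out.

What bothers me more is that my evidence requires catching something able to get away. Where a method often misses its target, repeated blanks say little about whether the target is there. Dace probably slip around a short net, and I might declare a successful restoration a failure.

I'd be tempted just to haul more, since the water seems too dim for looking. Yet poor clarity cuts seine detection as well, and snorkeling generally still wins at about a metre. Depth also improves snorkel detection up to roughly 0.4 m, while giving the seine nothing.

So I'll return with a mask on a bright day and work upstream through 150 m of each reach at about 2 m per minute. I'll do that at least twice, noting clarity, depth, velocity and temperature.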